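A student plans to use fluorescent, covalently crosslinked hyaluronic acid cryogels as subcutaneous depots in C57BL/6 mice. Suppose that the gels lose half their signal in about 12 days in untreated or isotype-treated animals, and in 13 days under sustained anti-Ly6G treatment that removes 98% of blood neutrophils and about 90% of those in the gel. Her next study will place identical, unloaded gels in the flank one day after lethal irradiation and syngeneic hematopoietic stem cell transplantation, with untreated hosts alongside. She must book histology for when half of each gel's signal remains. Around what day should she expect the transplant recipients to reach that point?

The tempting estimate is 12 or 13 days, since removing most neutrophils barely mattered. But I need to ask whether that treatment resembles irradiation. A covalently crosslinked hyaluronic acid gel should dissolve little by itself. It recruits inflammatory cells, whose oxidants and enzymes break it down, so its lifetime depends on which cells it can attract.

Anti-Ly6G leaves monocytes and macrophages available, along with a tenth of the gel's neutrophils. The one-day shift could mean that neutrophils are unimportant, or that the remaining cells suffice. Neither reading shows that degradation continues when the whole marrow supply fails.

Lethal irradiation cuts off new neutrophils and monocytes together. A gel placed a day later starts empty, just as the circulating supply is collapsing. Resident skin macrophages and fibroblasts survive comparatively well and could cause some loss, but I doubt they would replace the normal influx. Could radiation injury speed things up instead? The gel itself is never irradiated, and a syngeneic graft should cause no appreciable graft-versus-host disease, so acceleration seems unlikely. Photobleaching should be small and similar between groups.

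I therefore expect an early plateau, followed by decline as donor myeloid cells arrive. Useful recovery generally takes two to three weeks, toward the later end with purified stem cells. Adding something like the normal 12 days of degradation, with some overlap during recovery, puts the halfway point at roughly 25 to 35 days.

She should provisionally book the recipients' histology for about day 30 after implantation, keeping the untreated hosts near day 12. I am fairly sure of a substantial delay, but less sure of its length because graft dose and composition matter. She should confirm the booking from the live fluorescence curves around day 21.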